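Can a score miss a change in something it includes? When a visible real hand and a rubber hand are brushed together, people can feel touch on both and ownership of both. A wrong-sided rubber hand weakens ownership but largely spares touch, so averaging the ratings can hide the effect. Composite measurements need not follow each constituent.

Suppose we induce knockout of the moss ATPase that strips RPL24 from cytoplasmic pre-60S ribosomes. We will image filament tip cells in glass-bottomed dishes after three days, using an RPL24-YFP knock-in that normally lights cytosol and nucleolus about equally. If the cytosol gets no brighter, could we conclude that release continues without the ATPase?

This brightness is a composite too, and a gain in one constituent can be lost among the others. Bound RPL24 is the ownership rating, and free RPL24 is the touch rating mixed in with it. We might therefore call an essential enzyme dispensable. Questionnaire items can be rescored separately, but these pixels cannot, so the reporter must change.

In Arabidopsis, RPL24C-YFP is already strongly cytosolic and dims there when release is blocked, reversing the yeast and human response. The reason is unknown, and moss may or may not do likewise. Before concluding anything:

1. Tag the moss counterpart of NOG1-1 with N-terminal YFP. Judging from yeast, its release requires that of RPL24.
2. Verify that it is nucleolar, with little cytosolic signal, before induction.
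3. Image induced and control cells identically, and score a gain in background-subtracted cytosolic intensity.
4. Analyse cytosolic 60S fractions from sucrose gradients by mass spectrometry. If release is blocked, RPL24, NOG1 and BUD20 should all be enriched.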